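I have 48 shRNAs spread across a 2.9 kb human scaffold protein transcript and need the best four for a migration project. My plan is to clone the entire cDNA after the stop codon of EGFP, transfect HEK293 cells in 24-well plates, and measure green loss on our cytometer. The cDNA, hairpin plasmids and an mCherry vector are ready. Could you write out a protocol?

Change the cloning plan first: build several short reporters. With all 2.9 kb behind EGFP, good hairpins can appear mediocre, and those aimed far from the junction tend to lose most. Both the pass rate and the order could mislead you.

1. Mark all 48 binding sites on the cDNA.
2. Group them into native fragments of about 400–650 bp, probably six or seven here. Leave out regions with no sites.
3. Set the ends so that sites sit near EGFP while keeping a few dozen bases around each. Where you can, have consecutive fragments share a site.
4. Clone the fragments individually into the same backbone, sense-oriented and directly following the EGFP stop codon.
5. Deliver each hairpin together with its corresponding reporter and untargeted mCherry. Baseline brightness can vary, so set up empty-vector and non-targeting controls for every fragment.
6. Run the cells at 48 hours. For green and red separately, multiply the percentage of positive cells by their geometric mean fluorescence to get G and R.
7. Compute percentage knockdown as 100 × [1 − (G/G₀)/(R/R₀)], taking G₀ and R₀ from the same fragment's empty-vector sample.
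8. Shortlist hairpins beyond about 75% whose R/R₀ stays close to one. Hairpins can change fluorescence nonspecifically, often upwards.
9. Graph knockdown against distance from the junction and compare hairpins measured on two fragments. If far sites lag or fragments conflict, retest those sites nearer EGFP. Differences smaller than the conflict count as ties.
10. Verify your four on the native transcript, for example by RT-qPCR, because a fragment may fold differently.

The evidence behind this size range is limited, and it is unclear how much length, distance and folding each contribute, so the last two steps matter. Nothing here means that downstream sites are poorer targets in the cell's own mRNA.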